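Environmental RNA analysis aims to tell whether plankton are photosynthesizing or feeding. Transcripts are assigned to species through a reference database, and another database can reverse the call, probably because each captures only familiar sequences. Resampling the reads leaves this dependence invisible.

Matching neural network layers to auditory brain regions has a similar weakness. Independent listeners reproduce the best layer, but a metric that reweights network features can select a different layer from one that doesn't. Both procedures measure precision conditional on a choice made earlier.

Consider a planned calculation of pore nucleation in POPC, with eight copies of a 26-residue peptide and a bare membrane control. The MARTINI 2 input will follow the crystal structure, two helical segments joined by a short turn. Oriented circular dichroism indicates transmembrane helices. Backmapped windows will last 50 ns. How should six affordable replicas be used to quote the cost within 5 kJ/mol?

The proposed uncertainty would come entirely from runs built alike. Adding such runs shrinks scatter while preserving any common offset. Here the replicas correspond to reads or listeners, and the assigned turn to the database or metric. A coarse-grained hinge can trap peptides in a U, and short atomistic windows inherit that shape. Six replicas might meet the precision target while lying tens of kJ/mol too high.

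The assignment must therefore be settled before the replicas are allocated. Because the experiment indicates spanning helices, make every residue helical for three independent preparations, which supply the main estimate. Findings differ among laboratories, so spend the other three on the hinged version as a check. Equilibrate each window for 500 ns before backmapping, discard the first 10 ns of atomistic sampling, and count U-shaped peptides at both resolutions. Give each preparation its own mean and interval, without pooling them, and claim 5 kJ/mol only if the helical replicas support it, as precision within that preparation.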